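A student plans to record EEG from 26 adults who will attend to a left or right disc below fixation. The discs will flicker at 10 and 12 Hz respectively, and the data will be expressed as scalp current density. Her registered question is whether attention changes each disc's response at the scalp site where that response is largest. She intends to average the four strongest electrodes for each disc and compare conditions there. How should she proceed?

**1. When does choosing the strongest electrodes mislead, and does it here?**

It can mislead when the aim is to learn whether and where attention changes a response. With this kind of display and analysis, each response peaks opposite its stimulus, while the attention-related increase appears on the same side as the stimulus. That broader aim would call for a cluster-based permutation test across the scalp. Her registered question, however, concerns the site of the largest response. The peak electrodes are exactly the ones that answer it, whatever happens elsewhere and for whatever reason.

**2. What steps should she follow?**

She should fix the analysis window and the four-electrode rule in advance. After cleaning the recordings and computing scalp current density, she should equalize trial counts between attention conditions. For each participant and condition, she averages the flicker-aligned trials, takes the Fourier transform, and squares the magnitude at 10 and 12 Hz to obtain evoked power.

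Next she pools both conditions with equal weight, averages over participants, and picks the four strongest electrodes for each tag. Selecting from attended trials alone would bias the comparison. She then averages power over those electrodes, giving each participant one attended and one unattended value per tag. Attend-left trials count as attended for 10 Hz and unattended for 12 Hz. Finally, she runs a two-tailed paired test for each tag, correcting for the two tests.

**3. What can she conclude?**

A reliable difference shows that attention changes the response at its peak, and it stands even if a larger difference exists elsewhere. Whatever the outcome, her conclusion applies to those sites. She should go ahead with her four electrodes and report each mean difference with its confidence interval.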